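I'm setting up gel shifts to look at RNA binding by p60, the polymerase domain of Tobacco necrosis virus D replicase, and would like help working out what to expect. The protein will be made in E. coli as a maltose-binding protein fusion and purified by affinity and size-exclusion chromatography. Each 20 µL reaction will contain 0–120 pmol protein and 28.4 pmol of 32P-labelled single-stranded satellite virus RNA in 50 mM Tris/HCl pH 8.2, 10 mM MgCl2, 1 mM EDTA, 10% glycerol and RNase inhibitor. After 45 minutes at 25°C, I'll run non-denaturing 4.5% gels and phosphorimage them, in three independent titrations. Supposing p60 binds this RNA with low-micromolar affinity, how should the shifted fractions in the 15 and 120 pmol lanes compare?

Let's turn the amounts into concentrations first. In 20 µL, our RNA is 1.42 µM, and the two protein inputs are 0.75 and 6 µM. The probe is not at trace level, so it takes up an appreciable share of the protein and we need the quadratic binding equation. With one site per RNA, a Kd of 1 µM gives about 27% and 83% bound, 3 µM gives 15% and 63%, and 5 µM gives 11% and 51%.

Could the MBP tag be shifting the RNA instead? It would need an affinity in the tens of micromolar or tighter to contribute noticeably at our top concentration. MBP is an acidic sugar-binding protein with no appreciable RNA affinity, and at pH 8.2 it carries a net negative charge. With 10 mM magnesium also screening weak electrostatic contacts, that is unlikely. A lane with 120 pmol of MBP alone would document the point, and we would expect it to look like free probe.

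We should also ask whether the gel will reflect the binding in the tube. Micromolar complexes can dissociate during a run, while a long RNA may load several proteins and give a smear or ladder. To erase the contrast, we would need to lose nearly all the complex or already have nearly all the RNA shifted at 15 pmol. The gel matrix helps retain complexes, and 15 pmol supplies only about one protein per two RNAs, so early saturation is implausible. We can count all the retarded signal against the lane total and treat the fitted Kd as apparent.

So we expect a clearly larger shifted fraction at 120 pmol, roughly 50–85%, compared with roughly 10–30% at 15 pmol. That is about a three- to fivefold rise for eight times the protein, because binding is starting to saturate. Partly inactive protein or some dissociation would lower both figures while preserving their order.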